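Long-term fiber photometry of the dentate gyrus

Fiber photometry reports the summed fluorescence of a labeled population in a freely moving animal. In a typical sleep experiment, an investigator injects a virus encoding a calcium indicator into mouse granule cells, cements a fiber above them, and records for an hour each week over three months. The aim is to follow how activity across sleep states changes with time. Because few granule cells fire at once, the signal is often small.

The tempting remedy is a high dose of GCaMP6s or jGCaMP8s. However, granule cells gate excitation entering the hippocampus, and strong expression of these slow indicators can cause generalized seizures, whatever instrument collects the light. Seizures typically cluster six to eight weeks after injection and may begin by weeks two to four with implanted fibers. They often subside, leaving final checks normal.

Let this risk decide the indicator and dose. Start with GCaMP6f, which rarely provokes seizures, although it misses more small events. Pilot dilutions with the fiber in place for the whole three months, and select the lowest usable dose. This is essential if a slow indicator is unavoidable, since changing promoter is no guarantee.

Record EEG, EMG and video for 24–48 hours weekly in pilot mice and GFP controls. Calculate 19–23 Hz power in 5-second windows stepped by 2 seconds, flag excursions above 2–3 standard deviations, and inspect each one. Hour-long optical recordings cannot replace this. The supporting evidence is limited and does not establish that GCaMP6f is harmless.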